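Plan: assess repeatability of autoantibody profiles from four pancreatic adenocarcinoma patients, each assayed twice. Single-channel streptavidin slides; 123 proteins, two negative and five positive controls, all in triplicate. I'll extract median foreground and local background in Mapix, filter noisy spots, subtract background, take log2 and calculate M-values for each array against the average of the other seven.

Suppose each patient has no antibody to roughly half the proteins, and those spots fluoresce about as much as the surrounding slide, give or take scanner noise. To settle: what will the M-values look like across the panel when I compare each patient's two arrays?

For a repeatable assay, a patient's two sets of M-values should agree. That requires each background-subtracted intensity to be comfortably positive, which holds for strong antibody signals but fails for about half this panel.

The streptavidin coating, blocker and detection antibody can all contribute fluorescence, and printed protein could mask the surface. Here, however, unreactive spots match their surroundings, so subtraction leaves noise centred on zero. About half of those values will be zero or negative and have no logarithm. That removes roughly a quarter of all spots per array. With independent noise, three quarters of unreactive spots will be missing from at least one array of a pair. Triplicates rescue some proteins if the surviving spots are averaged, but those averages are biased upwards.

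The logarithm also magnifies the noise in the survivors. Residuals of 2 and 32 counts may both mean no antibody, yet differ by four log2 units. The seven-array reference inherits these problems, becoming either missing or an average of whichever arrays happened to be positive. It can therefore disturb even a bright protein's M-value when the other patients lack that antibody. Filtering noisy spots mostly converts this scatter into further missing data.

The M-values will consequently form a fan with many gaps. Bright proteins should agree reasonably between a patient's arrays, while the dim half will often be missing or disagree by roughly two log2 units, sometimes much more. This would reflect the processing and should not be read as poor assay repeatability. The remedy is to use a strictly positive correction, such as normexp with an offset, or to log the foreground without subtraction, accepting some compression of weak signals. Each patient's arrays should then be compared directly on a difference-versus-mean plot, with repeatability reported separately for proteins above the negative controls.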